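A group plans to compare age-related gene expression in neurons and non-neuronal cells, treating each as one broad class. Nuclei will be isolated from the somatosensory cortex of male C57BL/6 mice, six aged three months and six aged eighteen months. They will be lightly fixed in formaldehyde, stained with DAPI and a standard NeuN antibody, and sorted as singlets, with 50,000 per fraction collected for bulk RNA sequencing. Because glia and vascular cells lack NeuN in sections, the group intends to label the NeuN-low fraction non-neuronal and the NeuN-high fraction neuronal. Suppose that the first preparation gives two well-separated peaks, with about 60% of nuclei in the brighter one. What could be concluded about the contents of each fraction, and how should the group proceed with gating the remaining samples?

Two clean peaks with 60% in the brighter one fit what we expect of mouse cortex. But we would also see two peaks if some neurons stained poorly, since glia lacking NeuN does not mean that everything lacking NeuN is non-neuronal.

Which neurons could we be missing? The classic NeuN-negative types, such as Purkinje cells, mitral cells and photoreceptors, lie outside our tissue. Cajal-Retzius cells are very scarce in adult neocortex, and the great majority of cortical excitatory and inhibitory neurons express NeuN. Widespread epitope masking is also hard to square with light fixation and a distinct bright majority.

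Could the bright peak mislead us instead? Glial nuclei stuck to neuronal ones would land there, but DAPI singlet gating removes most such pairs. Lipofuscin adds fluorescence in old brains, but it is cytoplasmic and largely left behind during nuclear isolation.

Age itself is what one preparation cannot settle. If NeuN staining weakened in some old neurons, they might slip into the low fraction, mimicking a non-neuronal aging signature while hiding their own changes from the neuronal comparison. That is only a possibility, and with well-separated peaks it would take substantial dimming, which we would not expect in healthy eighteen-month cortex. Our planned measurements should also reveal it.

So we should proceed as intended, reading the high fraction as neuronal and the low fraction as overwhelmingly non-neuronal. We keep the same singlet criteria and place the NeuN boundary in each sample's valley, without forcing a 60% split. We can be quite confident that those labels will hold for two broad classes at both ages. As our one precaution, we should check for neuronal spillover before interpreting age effects, looking for a smaller bright fraction in old mice together with a coordinated rise in transcripts such as Snap25 and Syt1 in their low fractions.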